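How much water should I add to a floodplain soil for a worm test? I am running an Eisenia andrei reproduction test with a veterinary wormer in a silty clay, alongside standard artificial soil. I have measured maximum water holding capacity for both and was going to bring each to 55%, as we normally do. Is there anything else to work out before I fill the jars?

Match their suction instead. Fine soil grips water tightly, so even at 60% of capacity it can sit around −1,600 hPa, dry enough to hinder cocoon production. Measure both water retention curves with a suction table and pressure plate. Find the artificial soil's matric potential at 55%, usually about −40 hPa (pF 1.6), and wet your clay to that potential. Natural soils often need 65–80% of capacity. Without curves, start yours at 75% and adjust by tensiometer. Evidence for this target is limited, so check that both sets of controls breed similarly.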